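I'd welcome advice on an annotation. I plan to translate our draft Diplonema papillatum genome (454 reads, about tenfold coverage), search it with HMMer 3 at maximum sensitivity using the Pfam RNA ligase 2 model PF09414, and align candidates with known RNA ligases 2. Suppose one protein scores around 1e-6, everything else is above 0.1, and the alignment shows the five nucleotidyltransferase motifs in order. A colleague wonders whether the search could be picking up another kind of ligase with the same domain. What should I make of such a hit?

Your colleague is right that DNA ligases, capping enzymes and other RNA ligases share the nucleotidyltransferase fold, so five ordered motifs establish only the superfamily. The profile, however, scores family-specific positions across the domain. Maximum sensitivity switches off the speed filters without making unrelated families score better.

You also have an internal comparison. Diplonema must encode DNA ligase and capping enzymes, and at tenfold coverage at least some should be represented. If the shared fold were enough, they should score too, yet everything else is at least five orders of magnitude worse. That comparison could be unfair if introns or 454 frameshifts fragmented those genes while sparing your candidate, but this is unlikely to have hidden them all. A modest E-value is unsurprising for a divergent protist protein.

I would annotate the hit as a putative RNA ligase 2 family protein. Searching it back against all of Pfam is a quick confirmation, and I expect PF09414 to remain its best match. The hit does not establish its substrate or cellular role, and a draft assembly cannot show that it is the only family member.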